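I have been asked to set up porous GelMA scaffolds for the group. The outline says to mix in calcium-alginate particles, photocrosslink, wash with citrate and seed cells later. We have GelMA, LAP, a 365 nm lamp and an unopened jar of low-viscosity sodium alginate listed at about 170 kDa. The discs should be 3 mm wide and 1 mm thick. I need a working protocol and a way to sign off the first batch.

The 170 kDa on that jar is what matters most. Citrate will undo the calcium crosslinks, but chains that long can still be inside the GelMA two days later, probably because the network obstructs them. Watching loose particles dissolve would tell me nothing about escape. I want chains nearer 16 kDa before I cast anything.

1. I will stir 20 mg/mL aqueous alginate at 80 °C for three days, keeping it covered.
2. I will dialyze against water with a 3.5 kDa membrane, as 12–14 kDa could let my shortened chains through. Freeze-drying follows. A 20 g batch needs 8–10 days, so I will make less.
3. I will redissolve at 20 mg/mL, gel in 13 mg/mL calcium chloride, blend for 30 seconds, spin gently for five minutes and discard the supernatant. I expect irregular pieces up to about 400 µm.
4. For each gram of dry GelMA, I will add 16 g of wet particles to the 10% w/v GelMA solution containing LAP.
5. I will cast at 1 mm, chill at 5 °C for 15 minutes, and expose for ten minutes at 365 nm and 10 mW/cm².
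6. I will leach for 48 hours at 37 °C in 55 mM sodium citrate in phosphate-buffered saline, then rinse.

Other groups have had mixed results, so sign-off needs my own pilot. I will image the centers of discs containing fluorescein-labeled alginate, shortened or untreated, before and after leaching. Lingering signal means a longer leach and a chain-length check by gel permeation chromatography. Even dark centers cannot exclude traces.

Stiffness should drop more than tenfold, but partly leached discs soften too, so that proves little. Pore interconnection needs its own test. If anyone later embeds cells, I must cap the leach at 20 minutes and accept residue.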